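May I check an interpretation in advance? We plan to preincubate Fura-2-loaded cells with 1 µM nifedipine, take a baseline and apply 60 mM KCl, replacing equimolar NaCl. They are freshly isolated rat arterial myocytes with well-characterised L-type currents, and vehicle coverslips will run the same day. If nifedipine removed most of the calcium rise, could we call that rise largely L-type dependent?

High potassium often prompts worries about osmotic shrinkage, but your sodium replacement keeps osmolarity constant.

Assigning a pathway from one blocker can mislead when the compound also moves the readout by another route. In lung fibroblasts, nifedipine alone can apparently raise calcium, so a diminished agonist response may suggest L-type channels where none operate. That mistake depends on the drug being the only evidence that such channels are present and opening.

Your cells are excitable, their L-type currents are independently established, and you are opening the channels directly by depolarisation. These are the textbook conditions for using nifedipine.

So yes, you could. Keep the preincubation, protect the drug from light and include it in the potassium solution. Compare peak and plateau with vehicle, count coverslips as replicates, and report the rise as largely dependent on L-type channels.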